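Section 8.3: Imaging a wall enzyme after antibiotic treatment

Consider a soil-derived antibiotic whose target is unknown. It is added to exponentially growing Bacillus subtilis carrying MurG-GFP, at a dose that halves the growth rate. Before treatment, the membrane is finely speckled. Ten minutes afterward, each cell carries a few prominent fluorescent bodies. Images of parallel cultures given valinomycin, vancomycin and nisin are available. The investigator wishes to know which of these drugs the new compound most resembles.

The prominent bodies cannot settle the question, since all three references produce them. Even depolarization concentrates MurG, because the fluid domains that carry it cluster together.

The comparison must therefore use the rest of the cell. Adjust the display equally across images to reveal faint signal, then inspect the intervening membrane and the cytosol. Persisting speckles resemble valinomycin, their disappearance resembles vancomycin, and cytosolic fluorescence resembles nisin. Any match is provisional, as each reference is a single drug. Assigning a mechanism requires measurements of membrane potential and MreB movement.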